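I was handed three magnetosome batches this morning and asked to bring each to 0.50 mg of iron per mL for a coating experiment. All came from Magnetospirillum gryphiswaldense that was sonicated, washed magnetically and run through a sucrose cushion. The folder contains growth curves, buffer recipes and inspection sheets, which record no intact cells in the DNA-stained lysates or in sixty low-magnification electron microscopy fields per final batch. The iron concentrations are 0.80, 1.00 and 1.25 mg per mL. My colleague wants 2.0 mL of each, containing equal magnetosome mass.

Does equal iron mean equal magnetosomes here? It would fail if many bacteria had escaped disruption. Whole cells follow the magnet, can get through 60% sucrose, and bring along all their iron, of which perhaps only 25–45% is magnetite. With a tenth left unbroken and recovered as efficiently as free particles, I would calculate an overestimate of roughly 25–45%. The worst-lysed batch could then look the richest.

The inspection sheets settle that question. There were no intact cells in the lysates, and a broad search of the finished material found none either. Lysis was essentially complete, and the washes will have removed the other iron that the broken cells released. Total iron is a reasonable measure of magnetosome mass in these tubes, so I can use the values as they stand.

Each 2.0 mL portion needs 1.0 mg of iron. I will resuspend the stocks well, take 1.25, 1.00 and 0.80 mL respectively, and add 0.75, 1.00 and 1.20 mL of buffer. Then I will label them and pass them on for coating.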